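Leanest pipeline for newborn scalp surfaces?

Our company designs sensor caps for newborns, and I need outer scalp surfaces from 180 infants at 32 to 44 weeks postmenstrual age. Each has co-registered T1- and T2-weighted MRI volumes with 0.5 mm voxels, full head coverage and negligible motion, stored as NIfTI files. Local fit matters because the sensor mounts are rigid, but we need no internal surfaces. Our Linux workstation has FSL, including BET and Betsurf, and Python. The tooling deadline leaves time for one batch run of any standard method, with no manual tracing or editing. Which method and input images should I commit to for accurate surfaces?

Betsurf is installed, accepts both contrasts and outputs a scalp mesh, so it is the obvious candidate. But it gets there by starting from a brain surface and a standard-space registration, then reading outward intensity profiles with expectations suited to adult heads. Newborns have very thin skulls, open fontanelles and different tissue contrast. Its smooth mesh could look plausible while missing local shape, and because all 180 heads would share the bias, comparing them with each other would not expose it.

Direct thresholding uses the same scans but assumes only that tissue is brighter than air. That is the one boundary I need, and with 0.5 mm voxels, full coverage and negligible motion, there is little for a shape model to rescue. Dark skull and fluid will leave internal cavities, but closing small gaps and filling the mask removes them.

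As for input, subcutaneous fat is bright on T1 and lies just under the skin. On T2, very bright fluid and watery brain can pull an automatic threshold above the scalp signal. Combining them adds any residual registration error to the edge. The youngest infants have little fat, and coil shading could dim their scalp further, so I want the cut that separates air from all tissue, calculated for each infant.

Bedding is mostly invisible, and detached specks disappear when I keep the largest component. Anything bright touching the skin could survive, but aggressive cleanup would damage thin scalp everywhere to fix an occasional bump. Heavy smoothing would likewise erase the curvature that rigid mounts must match.

I'll commit to thresholding the T1 volumes in Python, using each infant's lower three-class Otsu threshold, followed by small-radius closing, hole filling, largest-component selection and marching cubes in the NIfTI's millimetre coordinates. I'll keep smoothing light to preserve local shape. I'm fairly confident this will follow newborn scalps more closely than Betsurf.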